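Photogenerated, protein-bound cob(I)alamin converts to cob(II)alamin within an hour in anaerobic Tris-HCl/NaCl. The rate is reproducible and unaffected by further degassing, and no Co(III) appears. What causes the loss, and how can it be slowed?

Suspect the Tris first. Protein-bound cob(I)alamin can decay faster in Tris than in phosphate, though the mechanism is unclear and this may not hold for every protein. Persistent Co(II) and a rate that ignores degassing argue against a leak, but cannot exclude trace oxygen, because Co(I) reacts with Co(III) to give Co(II).

Exchange thoroughly into anaerobic 50 mM sodium phosphate, 100 mM NaCl, pH 7.5. Run Tris alongside, matching pH, ionic strength, temperature and illumination, and follow Co(I) at 390 nm and Co(II) at 475 nm. If the rates differ, vary Tris from 10 to 100 mM, since faster loss in stronger buffer implicates Tris or an impurity in it. Report any lifetime with its buffer conditions.

If loss remains fast, the oxidant may be the solvent's protons, which Co(I) can reduce to hydrogen. Compare rates at pH 7, 8 and 9 in suitable buffers, as far as the protein tolerates. Slower decay at higher pH supports proton-dependent oxidation. Cooling to 5 to 10 °C or using D₂O may slow the loss further.

If buffer and pH matter little, suspect back reaction with photochemical products or protein disulfides. Vary the sensitiser concentration and illumination time, increase the sacrificial donor, and prereduce and desalt the protein anaerobically. Also exclude nitrate and chlorinated solvent traces, both of which consume Co(I).

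For longer experiments, regenerate Co(I) with periodic illumination or 0.5 to 1 mM fresh titanium(III) citrate, monitoring at 390 nm against a matched blank. If excess reductant would interfere, generate the sample immediately before use, or freeze it in liquid nitrogen within minutes.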